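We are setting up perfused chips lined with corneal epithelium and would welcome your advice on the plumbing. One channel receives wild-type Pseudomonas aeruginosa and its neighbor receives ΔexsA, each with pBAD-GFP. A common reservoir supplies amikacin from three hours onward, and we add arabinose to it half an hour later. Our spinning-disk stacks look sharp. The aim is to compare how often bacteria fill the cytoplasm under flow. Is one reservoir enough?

Use two, because only ΔexsA should be induced. Arabinose can dampen type III secretion system (T3SS) activity in pBAD-GFP carriers, so your wild type may spread less and mimic its vacuole-confined neighbor. Sharp images would give no warning.

Swap the wild type's plasmid for a T3SS-promoter GFP reporter. Leave pBAD-GFP in ΔexsA, which lacks the activator for that promoter. At 3 hours, perfuse both channels with 200 µg/mL amikacin plus propidium iodide. Time the mutant's feed so that 1% L-arabinose reaches its cells between 3.5 and 3.75 hours. Take stacks every hour from 4 to 20 hours, and calculate the share of living, invaded cells with cytoplasmic spread. Ignore intensity differences between the two promoters.

The reporter overlooks T3SS-off wild type and thus undercounts vacuolar residents. If you need those too, fix a parallel chip for inside/outside antibody staining.

I cannot predict the size of the induction bias under flow, and support for it is limited to a single strain background and construct. Spend your first chip on wild type alone, with one label per channel.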